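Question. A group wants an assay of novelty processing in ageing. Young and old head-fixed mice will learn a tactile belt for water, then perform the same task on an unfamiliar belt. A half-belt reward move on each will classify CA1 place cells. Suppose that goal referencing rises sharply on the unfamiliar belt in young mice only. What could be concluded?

Model answer. The test condition differs from the reference in both familiarity and position in a sequence. Because subjects carry learning forward, either difference could produce a change.

The ages would therefore differ in their response to the switch, but calling this impaired novelty processing could misidentify the deficit. Old mice might notice novelty normally and carry less over from the first belt.

CA1 can become predominantly goal-referenced on a second belt and keep that bias once the belt is well practised. Support is limited and varies between laboratories, so the group must check locally. At both ages, they should counterbalance the belts, measure baseline before introducing the second, and test it again once its lap count matches the first. Controls retested on the first belt would gauge time and repeated moves. Recovery in young mice would favour novelty, while persistence beyond any control change would suggest that the assay measures training history.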